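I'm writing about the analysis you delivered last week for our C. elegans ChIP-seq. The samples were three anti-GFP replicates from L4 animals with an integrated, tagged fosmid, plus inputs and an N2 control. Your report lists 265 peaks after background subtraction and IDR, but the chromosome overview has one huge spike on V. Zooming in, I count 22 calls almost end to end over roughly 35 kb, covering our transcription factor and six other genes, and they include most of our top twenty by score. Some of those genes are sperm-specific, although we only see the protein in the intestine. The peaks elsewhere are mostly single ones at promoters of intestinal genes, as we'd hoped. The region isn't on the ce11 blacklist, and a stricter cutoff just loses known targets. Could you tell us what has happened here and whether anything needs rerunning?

The spike is almost certainly the fosmid itself. A 35 kb block containing your factor and its neighbours is just what a fosmid insert looks like, and integrated transgenes often carry many copies. Reads from every copy map back to the single native locus on V, wherever the transgene actually sits. The sperm genes are probably just passengers, and the blacklist wouldn't cover something specific to your strain.

N2 lacks the fosmid, so it cannot correct for this, and even subtracting matched input can leave false peaks. The likely reason is that extra copies multiply both IP and input, and therefore any small difference between them. Arrays can also be sticky in IPs. Every replicate carries the fosmid, so these high-scoring calls survive IDR and stricter cutoffs.

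To confirm, overlay the fosmid's end coordinates on the tagged strain's input track. You should see coverage step up at those boundaries, with no step in N2. Its height relative to the flanks gives a rough copy number. If the input is flat, check that it really came from the tagged strain, using genomic qPCR to measure copy number if needed.

Only the analysis needs rerunning. We should mask the whole fosmid interval plus about 1 kb on either side, along with any marker sequences such as unc-119, then call peaks against matched inputs, repeat IDR and remove peaks also seen in N2. Rankings, motifs and GO enrichment need redoing too. I'd expect roughly the other 243 peaks to remain, with some movement near the threshold, and their intestinal pattern suggests the ChIP worked well.

Your factor may really bind its own promoter, but I'd restore a peak only on independent evidence, such as a strong match to the motif derived from the other peaks, near a narrow summit in the ratio of IP to input. Check that random windows of the same size in the interval rarely match too. Report the interval and any restored peaks, leaving the rest as unresolved. If autoregulation matters, test it by ChIP-qPCR in an endogenously tagged strain.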